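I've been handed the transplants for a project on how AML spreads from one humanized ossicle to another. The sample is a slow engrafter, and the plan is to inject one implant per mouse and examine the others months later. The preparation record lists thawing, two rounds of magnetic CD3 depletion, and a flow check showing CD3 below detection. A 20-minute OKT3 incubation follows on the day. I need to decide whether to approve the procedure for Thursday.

Patient T cells carried along with AML are what cause graft-versus-host disease in these mice. That matters when an unsorted, weakly engrafting sample goes straight into an ossicle or bone with only brief OKT3 treatment. The T cells can persist there and make the animal ill before leukemia appears. For that kind of preparation, I would choose intravenous delivery, which reaches ossicles about as well.

Our cells, though, have been physically depleted twice, and the flow check confirms that it worked. We aren't relying on OKT3 alone, so I have no reason to alter the route. We also need a known starting site to study spread.

I'll approve local injection for Thursday. We'll do the usual weight and health checks, take monthly blood for human CD45, CD3 and myeloid markers, and analyze each ossicle separately at harvest. Reports on route and T-cell control are few and differ between labs, so I'll read the CD3 results from our first cohort to confirm that the depletion holds up.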